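A hasty reader of a picture memory test credits everyone who calls a lookalike image "new" with spotting the change. Yet people who never recall the original give the same answer. Forgetting raises the score, so poorly retrieved scenes can seem the most sharply discriminated.

Dopamine brain scans hold a comparable trap. Fitting a small head to a standard template makes the measured region disproportionately large. Averaging a fixed number of its brightest points then captures only the intense center, and binding reads high. Each score has a second contributor that its name conceals.

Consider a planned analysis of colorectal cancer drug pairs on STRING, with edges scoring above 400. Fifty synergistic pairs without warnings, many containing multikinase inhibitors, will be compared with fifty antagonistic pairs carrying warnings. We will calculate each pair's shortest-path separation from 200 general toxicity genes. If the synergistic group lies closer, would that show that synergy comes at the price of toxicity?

Here too, the groups may differ in something else that enters the calculation, and the group richer in it would appear to have more of the measured property. Closeness corresponds to the memory or binding score. Having many or central targets, as multikinase inhibitors may, corresponds to forgetting or a small head, since such targets could be near almost anything. That explanation is untested, but promising combinations could be abandoned on this evidence.

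The conclusion does not follow. Synergistic, unflagged pairs tend to lie closer to both toxicity and disease genes, so ask instead which genes they preferentially reach. Seed a random walk with each pair's targets, restart with probability 0.5, and retain non-seed genes above the elbow of the sorted probabilities. Run positive-tailed, preranked enrichment against separate sets of 5–500 genes. Expect stronger disease enrichment for synergistic pairs and stronger general toxicity and liver enrichment for flagged pairs, but do not rely on this for cardiotoxicity or neurotoxicity.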